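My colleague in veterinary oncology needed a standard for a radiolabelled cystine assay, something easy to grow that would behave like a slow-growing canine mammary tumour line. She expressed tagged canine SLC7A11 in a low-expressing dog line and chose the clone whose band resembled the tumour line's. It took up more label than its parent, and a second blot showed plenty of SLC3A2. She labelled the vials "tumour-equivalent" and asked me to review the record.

Releasing those vials now could set the standard too low and make every sample compared with it look too active. Introduced SLC7A11 tends to give less transport for a given band than the endogenous protein, even when expression is modest. The suspected reason is competition for SLC3A2, without which it cannot reach the plasma membrane. Her checks do not exclude this. Abundant SLC3A2 may be occupied by other transporters, and beating the parent shows only that some added protein works.

I recommended thawing her stronger clones and assaying them beside the chosen clone, the parent and the tumour line. She should use unstressed cultures, stay within linear uptake and confirm specificity with erastin. For each line, she should subtract background, divide by cell count and express the result relative to the parent. The label belongs on whichever clone matches the tumour line's value, probably one she rejected as too strong.

The evidence is limited to a few tagged lines and may not transfer to dog cells. Plotting her uptake against band intensity will show whether it does.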